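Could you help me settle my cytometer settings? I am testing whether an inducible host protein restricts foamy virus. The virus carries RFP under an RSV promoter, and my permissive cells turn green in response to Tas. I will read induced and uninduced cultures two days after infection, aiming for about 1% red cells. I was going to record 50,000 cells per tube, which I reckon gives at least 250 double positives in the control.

First, rebuild your event count around one red cell in ten turning green. Your estimate assumes half, but RSV can drive RFP from genomes that are defective or whose weak internal promoter has not started making Tas. Your control tube would probably yield only about 50 double positives.

The one-in-ten guide has a narrow basis, so pilot both conditions at low multiplicity. Measure f, the red fraction, and p, the green share of red cells.

For k double positives, record N = k/(f × p) cells. The relative standard error of p is about sqrt((1 − p)/k), so k = 400 gives roughly 5%. At f = 0.01 and p = 0.1, you need 400,000 cells. Should induction lower p to 0.01, you need four million, and more if f also falls. Scale each culture accordingly.

Report the RFP titer alongside p. With your marker, inhibition of the internal promoter can appear mainly as a smaller green share, so titer alone could understate it. Avoid calling red-only cells latent unless you can reactivate them.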